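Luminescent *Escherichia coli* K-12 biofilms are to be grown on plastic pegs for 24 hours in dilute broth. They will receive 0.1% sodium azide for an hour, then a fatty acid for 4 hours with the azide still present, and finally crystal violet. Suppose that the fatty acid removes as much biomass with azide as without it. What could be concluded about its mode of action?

The inference depends on a process having stopped, although nothing in the design shows that it has. Systems nominally switched off often retain activity, and abundance can make the remainder count. A light-controlled RNA editor, for example, can edit in darkness because its overproduced enzyme works without being recruited.

Here the nominally idle component is a dense population of bacteria. If they can still respond, equal dispersal is compatible with a wholly cell-driven process, and a claim of direct matrix attack would be premature. The result would leave the mechanism open.

Established *Salmonella* biofilms in dilute broth need about 6% (w/v) azide for 2 hours to fall silent, sixty times the dose proposed. The requirement for *E. coli* must be measured. Expose biofilms to 0.5–10%, record luminescence at 15-minute intervals, and run the experiment at the lowest dose that maintains background throughout. Such quantities are potentially lethal, and must be weighed in a hood and washed out before acid is used. Verify that azide alone leaves biomass attached, as it does in *Salmonella*. Dispersal despite confirmed suppression would then suggest an action independent of metabolism, whereas dispersal that stops, and returns after washout, would point to active cells.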